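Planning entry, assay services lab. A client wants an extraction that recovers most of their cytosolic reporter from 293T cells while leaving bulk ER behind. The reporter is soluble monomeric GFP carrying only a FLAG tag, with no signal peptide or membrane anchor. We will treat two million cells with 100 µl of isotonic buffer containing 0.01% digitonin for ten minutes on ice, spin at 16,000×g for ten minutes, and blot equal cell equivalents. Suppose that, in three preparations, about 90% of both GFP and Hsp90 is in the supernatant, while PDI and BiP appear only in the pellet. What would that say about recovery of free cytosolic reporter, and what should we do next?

Selective digitonin extraction was worked out on cultured mammalian cells, and it depends on two properties. The plasma membrane must be much richer in cholesterol than the ER, and the protein of interest must be free to diffuse through the resulting pores. The first holds for 293T cells. The second holds for monomeric GFP, which is under 30 kDa with its tag and has nothing directing it into a membrane or the secretory pathway.

The dose is 10 µg of digitonin for two million cells. Too little would leave cells unopened, but release of about 90% of the much larger Hsp90 dimer shows that permeabilization is nearly complete. Too much would breach the ER and release its soluble contents. PDI and BiP are both luminal, so their confinement to the pellet tests exactly that possibility. Although a 16,000×g spin does not clear small microsomes, these cells have not been homogenized, and appreciable fragmentation would also have carried the markers into the supernatant.

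Some GFP normally resides in the nucleus, but a protein this small passes through nuclear pores, so that pool exchanges with the cytosol and belongs to the same free population. A substantial aggregated or trapped pool would make GFP lag behind Hsp90, which it does not. The remaining tenth of each is consistent with retained liquid and a few unopened cells.

Loading equal cell equivalents makes the supernatant and pellet directly comparable. Blot densitometry is approximate, but the client needs most of the reporter, and modest quantitative error would not change that conclusion across three agreeing preparations.

The result would show, with high confidence, that the extraction recovers most of the free cytosolic reporter, roughly 90%, while leaving bulk ER in the pellet. The protocol should be adopted as written and used for the client's samples.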